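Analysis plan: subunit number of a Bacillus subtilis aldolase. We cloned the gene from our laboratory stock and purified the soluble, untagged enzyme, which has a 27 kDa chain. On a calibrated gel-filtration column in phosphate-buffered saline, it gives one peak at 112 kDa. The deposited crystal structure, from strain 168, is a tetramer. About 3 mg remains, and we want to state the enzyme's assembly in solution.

The tetramer assignment will remain provisional. Elution follows hydrodynamic size, so a compact or dissociating hexamer could occupy the same position.

We will first align our sequenced clone with the crystallised sequence, because one strain-specific cysteine can change the assembly. We will then run SDS-PAGE with and without reductant. A 54 kDa band that disappears on reduction would indicate disulfide-linked pairs, which may build larger species. In that event, we will measure native masses with and without DTT.

The deciding evidence will be mass measured independently of shape, distinguishing 108 kDa from 162 kDa. We will use native mass spectrometry in ammonium acetate from 0.2 to 40 µM, treating abundances as relative, and mass photometry near 100 nM, which will miss the monomer. Both will be repeated at intervals after dilution and compared at their closest concentrations. Shifting proportions will indicate equilibrium, while coexisting species in fixed proportions will suggest trapping.

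Each species will be reported with its concentration, buffer, redox state and sequence variant, even if it contradicts the crystal.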